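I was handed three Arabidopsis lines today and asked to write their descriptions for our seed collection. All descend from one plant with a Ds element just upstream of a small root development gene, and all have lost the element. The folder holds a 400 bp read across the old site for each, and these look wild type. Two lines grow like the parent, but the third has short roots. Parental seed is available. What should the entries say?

My first thought is to write "precise excision" three times and blame the roots on background. But I only know about 400 bases. Fly P-element excisions can leave a clean site with a tiny indel 1–2 kb away. Examples are few, and I don't know whether Ds does this, so I need to look.

I'll take DNA from homozygotes of all three lines and amplify overlapping pieces across the whole gene, its promoter and at least 2 kb on both sides of the site. A gel won't show two missing bases, so every piece gets sequenced. The parent and our wild type need the same treatment, or I'll mistake inherited variants for new ones. Anything unique to one line gets a second PCR, even outside coding sequence.

A candidate still wouldn't explain the roots by itself. For that I want crosses to an independent allele and transgenic rescue. If those implicate the gene and my reads show nothing, I'll go farther out.

Today's entries will say that the site is intact, the flanks are unchecked and the short roots are unexplained.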